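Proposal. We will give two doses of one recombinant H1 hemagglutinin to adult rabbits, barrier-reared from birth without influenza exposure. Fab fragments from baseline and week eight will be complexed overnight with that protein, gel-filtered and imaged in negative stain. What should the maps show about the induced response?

Review. The design requires complexes to withstand purification, which can remove weak binders and make them seem absent. In previously infected people, vaccines can recall antibodies whose Fabs appear only on an older strain, probably because they fall off the vaccine protein. Such studies need both bleeds mapped separately on vaccine and historical antigens.

That problem requires memory of a related but different protein, however, and these rabbits will have met only the immunogen. No earlier strain can have shaped their response. I expect essentially bare trimers at baseline, and Fabs at the dominant, stably bound sites by week eight. Proceed with the vaccine antigen alone, purifying as proposed and collecting the usual 100,000–400,000 particles per sample.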